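Dear colleague,

One amino acid change can give a reconstructed ancient enzyme its descendants' function, and still be the wrong historical explanation. With few sequences sampled, separate later appearances get merged into one early event. Reconstructing again from those sequences repeats the mistake. Any confirmation that inherits the original's input can inherit its error, which brings me to your monkeys.

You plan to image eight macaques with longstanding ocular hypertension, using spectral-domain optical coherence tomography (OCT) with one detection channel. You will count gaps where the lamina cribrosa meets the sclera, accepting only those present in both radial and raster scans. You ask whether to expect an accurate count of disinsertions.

Your two scan patterns resemble two reconstructions from one set of sequences. They arrange the measurements differently, but both collect only the light whose polarization matches the reference beam. Tissue that returns light in the other state could be missing from both. I would expect any resulting error to inflate your count, crediting pressure with damage that isn't there.

The enzyme problem yields to denser sampling. Yours needs a different kind of detection, since extra slices retain the blind spot.

In human eyes, scleral birefringence can darken the intact laminar edge and imitate disinsertion, even across slices and en face. Macaque sclera is collagenous too, so I suspect the same, though I cannot give you a rate. Book an instrument that records two orthogonal polarizations, and balance its reference powers. Find each gap in the polarization-dependent image, then count it only if it survives, unshadowed, in the matching polarization-independent slice. Until then, write "suspected disinsertion; birefringence artifact not excluded".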